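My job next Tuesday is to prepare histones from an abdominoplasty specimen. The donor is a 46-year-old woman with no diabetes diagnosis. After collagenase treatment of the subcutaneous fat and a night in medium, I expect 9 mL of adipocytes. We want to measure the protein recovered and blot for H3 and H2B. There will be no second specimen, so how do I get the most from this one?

My instinct is to collect nuclei through a sucrose/NP-40 cushion, but that yield is too unpredictable for my only sample. Breaking whole cells in acid should give me double or triple the protein, with practically all the H3 and around 70% or more of the H2B.

I'll drain the washed cells, add 9 mL of 0.33 M H₂SO₄, and Dounce five strokes at once. That volume is a first guess, so I'll save some cells to blot beside the extract at equal cell equivalents.

The oil comes off next, after 10 minutes at 250 × g. I must keep both remaining layers, mix them, and rotate them for 2 hours at 4°C. After an hour at 100,000 × g and 4°C, the supernatant gets trichloroacetic acid to 25% and stays on ice overnight. Wednesday brings the same spin and four ice-cold acetone washes.

I expect around 100 µg, with staining putting histones near two-thirds. I'll book the ultracentrifuge for both days and put the cells straight into acid.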